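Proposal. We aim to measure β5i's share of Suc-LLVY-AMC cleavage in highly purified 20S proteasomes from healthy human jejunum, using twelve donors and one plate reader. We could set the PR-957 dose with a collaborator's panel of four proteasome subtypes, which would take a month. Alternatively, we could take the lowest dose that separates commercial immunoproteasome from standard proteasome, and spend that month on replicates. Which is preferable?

Review. Digestive proteases would be most readers' concern, but your purification deals with them.

What matters is whether a test tuned on a ready responder also works on a reluctant one. Where thresholds differ, the reluctant one gets put in the wrong class. An antibody that identifies a receptor variant on donor immune cells, for instance, can barely stain engineered cells carrying that same variant, probably because they display less receptor.

Small bowel contains intermediate proteasomes that the commercial pair doesn't represent. Any β5i activity they retain would be called standard, and replicates would repeat the underestimate.

Take the panel. The β1–β2–β5i intermediate needs more PR-957 than either immunoproteasome or the β1i–β2–β5i form, although the evidence is limited to engineered cells. Titrate all four subtypes and your sample from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Pick the dose that fully blocks β1–β2–β5i while sparing standard proteasome. About 1 µM for 30 minutes at 37°C is a candidate, but let your curves decide.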